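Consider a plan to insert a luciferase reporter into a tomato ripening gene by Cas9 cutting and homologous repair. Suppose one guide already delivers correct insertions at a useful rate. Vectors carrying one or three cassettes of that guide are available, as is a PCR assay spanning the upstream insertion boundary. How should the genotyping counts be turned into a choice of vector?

Start with what produces a band. Among N transformants, let P carry a precise allele, and let Q have a correct upstream junction without a precise allele. Both classes amplify, so the junction rate is (P + Q)/N. The usable yield is P/N.

If P falls while Q rises, the junction rate can stay high as usable plants disappear. This happens at Arabidopsis ROS1, where one guide is effective and three or four cassettes make precise alleles severalfold rarer. The sum therefore cannot be trusted to rank vectors.

To isolate P, the assay must span the entire edit. Retest junction positives with primers outside both homology arms, count those with the correct full-length product, and divide by N.

The Arabidopsis effect need not carry over to tomato, and it varies between laboratories, so measure P/N for both vectors in parallel, holding the donor and Cas9 source constant. Begin with N at several hundred each, increasing it if P/N is below a few percent. Use one cassette until those counts arrive, then take the vector with the higher P/N.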